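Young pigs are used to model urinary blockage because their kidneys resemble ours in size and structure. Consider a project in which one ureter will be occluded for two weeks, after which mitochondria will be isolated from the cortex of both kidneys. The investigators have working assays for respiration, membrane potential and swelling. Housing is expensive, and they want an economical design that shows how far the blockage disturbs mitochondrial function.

The budget must cover sham-operated pigs kept for the same interval. Letting each animal serve as its own control is cheaper, but it measures only the difference between sides:

Occluded − opposite = (occluded − sham) − (opposite − sham).

The opposite kidney carries an increased filtration load and is exposed to circulating signals from the injury. In mice, its mitochondria can be substantially impaired after 14 days, so two similar kidneys may both be abnormal. Compensation can also exaggerate a difference, as when antioxidant enzymes rise on the unblocked side alone. The mouse evidence is slim and establishes neither a mechanism nor what happens in pigs. The following procedure supplies that check.

First, operate on sham and obstructed animals concurrently. Process the three kinds of kidney together, and assay them at equal protein concentration.

Second, estimate each contrast in the equation with a confidence interval, treating kidneys from one pig as a pair. Regard the opposite kidney as normal only when its interval against sham excludes a biologically important difference. With few animals, a nonsignificant test offers little assurance.

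Third, apply this standard to every endpoint. Measure respiration on both pyruvate plus malate and succinate plus rotenone, because normal pyruvate respiration and membrane potential can accompany a large succinate defect.

Fourth, present absolute absorbance at 520 nm together with the fractional calcium response, (initial − final)/initial. Mitochondria that swell before calcium is added may change little afterward and appear resistant.

Fifth, use EGTA and cyclosporin A to examine whether low absorbance involves permeability transition, as preparation purity also influences scattering. Compare mitochondrial recovery, remembering that damaged preparations can give ordinary yields.

If shams are unaffordable, restrict the question to asymmetry. Similar results would then leave open whether neither kidney changed or both did.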